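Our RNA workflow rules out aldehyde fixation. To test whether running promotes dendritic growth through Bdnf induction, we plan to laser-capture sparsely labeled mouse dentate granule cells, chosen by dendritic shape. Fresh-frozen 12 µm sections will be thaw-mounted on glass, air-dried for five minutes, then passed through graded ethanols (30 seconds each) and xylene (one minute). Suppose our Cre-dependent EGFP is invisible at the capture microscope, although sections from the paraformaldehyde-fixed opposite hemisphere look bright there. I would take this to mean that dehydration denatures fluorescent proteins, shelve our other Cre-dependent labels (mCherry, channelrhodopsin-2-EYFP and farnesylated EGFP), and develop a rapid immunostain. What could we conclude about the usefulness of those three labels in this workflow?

A dark section tells us that there's no concentrated, fluorescent EGFP left in those cells. It could be there and denatured, or it could have left. The bright opposite hemisphere makes failed expression or unsuitable optics unlikely, but it can't separate those two explanations, because paraformaldehyde also anchors the protein in place.

Denaturation is plausible, since alcohols and water removal can dim fluorescent proteins. But what happens before the xylene? Freezing ruptures membranes, and a 12 µm section cuts open most granule cell bodies, which are about 10 µm across. EGFP is a small, soluble protein with nothing holding it there. It can spread as soon as the section thaws, and wash away in the more watery ethanols. Even at a slow 10 µm² per second, it would travel a couple of cell diameters in ten seconds. With sparse labeling, that dilutes it into a large dark background. So we could lose the cells without denaturing anything.

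That matters for the immunostain, too. An antibody can't recover the shape of a cell whose antigen has dispersed, and the aqueous incubations would put our RNA at risk.

Now, which of the other labels would share that problem? Untargeted mCherry is also soluble, so I'd expect it to fail. Channelrhodopsin-2-EYFP spans the membrane and should stay put through thawing. Farnesylated EGFP is held by a lipid anchor, so it should also survive the thaw, although I'm less sure of it once the solvents extract lipid. Then again, ethanol precipitates proteins, which may hold both where they sit. And membrane labels are good at outlining dendrites, which is what we need for choosing cells.

Could those two stay in place and still go dark? Yes, but these solvent exposures are brief, and our EGFP result can't tell us how much fluorescence a retained protein would keep. So mCherry is a poor prospect, while both membrane labels remain promising, though untested.

I'd hold off on the immunostain and put channelrhodopsin-2-EYFP and farnesylated EGFP tissue through the existing workflow alongside soluble EGFP. We'd look after air-drying and again after xylene, to separate loss on thawing from loss in the solvents, and capture with whichever membrane label shows the dendrites best.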